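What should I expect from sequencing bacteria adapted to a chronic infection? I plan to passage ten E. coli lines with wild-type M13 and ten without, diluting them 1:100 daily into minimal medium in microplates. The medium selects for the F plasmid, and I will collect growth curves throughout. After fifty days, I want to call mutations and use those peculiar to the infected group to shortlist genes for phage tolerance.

Be prepared for a list that mostly reflects adaptation to the medium. With dilution alone, unmarked M13 can drop out of most lines despite selection for F, so your infected group could spend much of the experiment without it. Growth curves won't warn you, because phage-free hosts also get faster.

Your shortlist depends on keeping the exposure going. Begin with verified infected cultures, and at every passage mix 2 µl of culture with 196 µl of medium and 2 µl of a hundredfold dilution of overnight uninfected ancestor. This supplies about 1% fresh hosts and maintains M13 under this regime. Do the same for the comparison group. You will be introducing ancestral alleles and extra horizontal transmission, which both belong in your interpretation.

Archive all twenty lines, say weekly, and confirm their status by spotting cell-free filtrate on the ancestor, with phage PCR for any negatives. Also test the clones you choose for sequencing, since phage in a well doesn't mean every cell carries it.

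Build the shortlist only from lines with documented phage throughout, compared against controls that stayed clean.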